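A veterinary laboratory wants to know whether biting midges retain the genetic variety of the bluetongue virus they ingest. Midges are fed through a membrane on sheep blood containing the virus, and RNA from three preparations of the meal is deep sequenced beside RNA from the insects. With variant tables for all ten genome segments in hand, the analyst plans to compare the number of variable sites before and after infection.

A direct count may mistake damaged RNA for variants that the midges lost. Blood may oxidize guanine, which is then miscopied and read as G>U. This can affect one preparation and spare another, even without acoustic shearing. The evidence is limited and comes from mosquito work, so check whether it applies here.

Call variants at matched depth, retaining rare ones. For all twelve substitutions X>Y, count calls and divide the Y bases at consensus X sites by total depth there. Orient every segment to its coding strand, keeping G>U apart from C>A. Then compare these spectra across meals and midges, and map the calls by type. Rare, scattered G>U enriched only in meals suggests damage, whereas similar spectra call for no correction.

Replace an affected baseline with an unaffected meal from the same stock, or with the stock itself. Otherwise, exclude G>U in the affected frequency range from all samples and mark those calls as uncertain. Report diversity with and without G>U, noting whether the meals converge and the decline in midges survives.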